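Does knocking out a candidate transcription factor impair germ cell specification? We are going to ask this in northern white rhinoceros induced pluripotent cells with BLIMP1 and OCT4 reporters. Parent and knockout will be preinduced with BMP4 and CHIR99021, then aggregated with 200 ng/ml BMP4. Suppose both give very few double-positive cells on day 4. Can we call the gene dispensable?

No. The measurable defect is the parent's percentage minus the knockout's, so a barely induced parent leaves almost nothing to lose. That baseline depends on the medium. After this preinduction, further BMP4 lowers induction in at least one line of this rhinoceros, while omission makes it efficient.

It follows that you should split each genotype's preinduced batch among zero, intermediate and 200 ng/ml aggregate BMP4. Gate BLIMP1 on undifferentiated cells and OCT4 on reporter-free cells, never on BMP4-free aggregates, which may induce best. Then compare genotypes at a shared dose where the parent induces well.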